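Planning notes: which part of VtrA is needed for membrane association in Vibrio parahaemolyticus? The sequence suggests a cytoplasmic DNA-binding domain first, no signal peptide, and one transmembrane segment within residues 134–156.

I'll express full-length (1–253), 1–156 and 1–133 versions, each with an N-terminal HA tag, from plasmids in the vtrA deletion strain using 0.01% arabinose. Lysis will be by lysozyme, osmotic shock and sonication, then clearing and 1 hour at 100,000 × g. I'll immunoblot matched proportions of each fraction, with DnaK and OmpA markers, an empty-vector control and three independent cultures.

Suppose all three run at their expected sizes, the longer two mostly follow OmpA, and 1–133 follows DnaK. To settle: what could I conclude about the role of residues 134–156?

Your most informative comparison is 1–156 against 1–133, since they differ only by the predicted transmembrane segment. Could the HA tag produce that difference? It would have to anchor one construct but not the other, although it is identical on both. HA is only nine residues, is not membrane-seeking, and sits over 130 residues from the segment, with no signal peptide to disrupt. Soluble tagged 1–133 also shows directly that it is not an anchor.

Aggregates can pellet at 100,000 × g too, but they would have to account for most of both longer proteins. Modest induction and the clearing spin, which removes large inclusion bodies, make that much less likely than insertion of a hydrophobic helix. Membrane flotation would test it if you wanted further assurance.

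You could conclude that residues 134–156 are required for membrane association of the N-terminal domain and, when attached to it, are enough to confer that association, while residues 157–253 are dispensable. This supports the segment being VtrA's membrane anchor. The fractionation does not itself establish that it spans the membrane, its orientation, or which membrane it occupies, because OmpA here marks a pellet containing both inner and outer membranes.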